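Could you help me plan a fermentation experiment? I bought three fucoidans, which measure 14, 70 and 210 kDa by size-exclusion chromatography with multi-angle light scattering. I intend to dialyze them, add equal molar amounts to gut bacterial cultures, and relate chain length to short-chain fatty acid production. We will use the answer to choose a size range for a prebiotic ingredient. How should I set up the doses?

Those molecular weights come from software that combines scattering and concentration signals for whatever leaves the column. It can return a reasonable number for a powder with no detectable fucoidan. If one of yours is largely mannitol or glucose, bacteria could ferment it and you might credit its chain length. That outcome is a prediction, but it would invalidate your choice of ingredient, so establish composition first.

1. Take samples from all three lots before dialysis, and add a verified fucoidan if you can get one. You can skip any lot already characterized independently and outsource tests you cannot run.

2. Record infrared spectra. A missing sulfate band at 1210–1260 cm⁻¹ is a serious warning. Absorption near 1620 cm⁻¹ suggests uronic acids, while absorption at 1000–1100 cm⁻¹ fits mannitol too.

3. Heat 10 mg of each in 2 M trifluoroacetic acid for two hours at 120 °C, then dry, redissolve and filter. Run anion-exchange chromatography with pulsed amperometric detection against fucose, glucose, mannitol and uronic acid standards. Fucose must be a major component per gram of powder, since its share of detected sugars can overstate purity. Mannuronic and guluronic acids point to alginate. Include unhydrolyzed aliquots to find free sugars your cultures could consume.

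4. Obtain carbon and sulfur by combustion, using plasma emission spectrometry for trace sulfur. Calculate sulfates per sugar as 2.25 × (%S/%C), which assumes six-carbon residues and that all sulfur is bound sulfate.

5. Require the three methods to agree. Replace anything without fucose or sulfate, because dialysis will not fix it. Call anything dominated by other components a mixture, and leave it out of the size series.

6. Only then purify, remeasure size and calculate doses. Until that point, list each as "sold as fucoidan, identity unverified," with lot and mass concentration.

Even three authentic products may differ in sulfation, so treat any trend with size as tentative.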